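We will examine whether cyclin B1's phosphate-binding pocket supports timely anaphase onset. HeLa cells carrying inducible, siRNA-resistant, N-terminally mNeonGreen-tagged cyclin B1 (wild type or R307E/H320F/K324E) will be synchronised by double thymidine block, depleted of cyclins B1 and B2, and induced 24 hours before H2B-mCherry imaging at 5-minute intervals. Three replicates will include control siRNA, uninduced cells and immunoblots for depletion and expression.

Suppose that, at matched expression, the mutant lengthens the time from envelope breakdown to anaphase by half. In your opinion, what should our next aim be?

Let's first ask whether the tag could explain the delay. Cyclin B1's destruction box lies near its N-terminus, so mNeonGreen could conceivably alter its degradation. But both constructs carry the same tag, and the pocket lies in the folded cyclin domain, separated from it by a long flexible region. To create a 50% difference, the tag would have to hinder the mutant selectively, which is unlikely. Comparing the wild-type rescue with control siRNA cells already tells us whether the tag matters much, so moving it is a low priority.

Could three substitutions simply weaken the protein? Matched expression argues against gross instability, and our cells do enter mitosis. A quick check of CDK1 binding and activity on a substrate that needs no phosphate docking would cover the remaining doubt.

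Now we can draw the interval in two parts, from envelope breakdown to alignment and from alignment to anaphase. The pocket could help CDK1 phosphorylate proteins needed for chromosome attachment, in which case the mutant keeps the spindle checkpoint active. Alternatively, it could promote the multisite phosphorylation that lets APC/C work with CDC20, in which case cyclin destruction is slow even after the checkpoint is satisfied. The pocket also binds phosphorylated separase, but losing that inhibition should, if anything, favour earlier separation.

I would take the result as evidence that the pocket supports timely anaphase, and make our next aim to distinguish prolonged checkpoint signalling from impaired APC/C activation. We can score alignment in the existing movies and measure the onset and rate of mNeonGreen loss, then repeat with the MPS1 inhibitor reversine, imaging every 1–2 minutes. If the gap disappears, we pursue kinetochore attachment and checkpoint silencing. If it persists with slower degradation, including that of a securin reporter, we test APC/C phosphorylation, CDC20 binding and ubiquitylation activity.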